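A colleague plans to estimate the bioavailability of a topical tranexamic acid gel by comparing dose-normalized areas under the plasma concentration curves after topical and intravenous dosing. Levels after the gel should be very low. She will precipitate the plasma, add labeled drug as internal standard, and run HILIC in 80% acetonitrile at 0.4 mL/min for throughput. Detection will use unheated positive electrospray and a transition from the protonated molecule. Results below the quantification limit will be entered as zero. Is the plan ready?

The choice of precursor needs testing first. With this eluent and source, tranexamic acid is detected mostly as [M+ACN+H]⁺, its acetonitrile adduct. Her fast flow increases the imbalance, leaving [M+H]⁺ at less than one percent of the adduct.

The high intravenous concentrations will be unaffected, since both precursors agree well above the quantification limit. The topical curve is the one at risk. Each low concentration entered as zero removes area from it and lowers the estimated bioavailability.

I would revise the plan as follows.

1. She should chromatograph a standard in full scan at her working settings and look for a co-eluting ion 41 units above [M+H]⁺. The column must be in place, because flow injection can make the ratio of [M+H]⁺ to adduct look up to twice as high.
2. If the adduct is large, she should add 199.3 → 95.1 as quantifier and 199.3 → 123.2 as qualifier. The response is the drug's adduct area divided by the labeled standard's adduct area, so that standard must stay in the method.
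3. She should watch both ions' absolute intensities while optimizing. One setup that works pairs 75% acetonitrile with 25% aqueous ammonium bicarbonate (10 mM, pH 7.4) at 0.1 mL/min. It uses nebulizing and drying gas at 1.5 and 18 L/min, respectively, and a desolvation line at 280 °C. More drying gas and a hotter line bring back some [M+H]⁺ without making it the main ion.
4. She should run plasma spiked at the low levels expected from the gel, acquiring both precursors in the same batch.
5. She should calibrate to the lowest level needed and confirm accuracy there. An approximately sixfold lower limit for the adduct is supported only by separate signal-to-noise estimates, so she needs her own figure.

She should commit to the precursor with better signal-to-noise, accuracy and precision in those spikes before running study samples, and report how many results still fall below its limit.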